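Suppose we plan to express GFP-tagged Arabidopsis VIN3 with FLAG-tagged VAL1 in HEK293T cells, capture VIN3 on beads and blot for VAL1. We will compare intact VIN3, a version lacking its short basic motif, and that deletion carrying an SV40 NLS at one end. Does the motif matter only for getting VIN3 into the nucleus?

Co-IP reflects both access to a partner and retention of it. Deletion can disturb both, and an added NLS supplies another basic motif, so rescue cannot separate them. Indeed, rescued VIN3 recovers VAL1, whereas a nuclear point mutant can lose most or all co-IP.

We therefore need to alter the motif while sparing import. Importin depends least on the third of the four core residues, so change that one to alanine, add no NLS, confirm nuclear localization and repeat the co-IP. Retained association decides nothing. If a well-expressed nuclear mutant loses association, test binding directly.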